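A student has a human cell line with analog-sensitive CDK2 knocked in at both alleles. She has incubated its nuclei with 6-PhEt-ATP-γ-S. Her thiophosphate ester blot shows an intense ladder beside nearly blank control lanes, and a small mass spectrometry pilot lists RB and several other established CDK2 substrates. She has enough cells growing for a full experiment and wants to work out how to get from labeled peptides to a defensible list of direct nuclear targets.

Start with what produces a detected site. Its signal is roughly S = r × (K + B), where K is label deposited by the engineered kinase, B is background, and r is the efficiency of recovering and detecting the peptide. The site appears when S exceeds the detection limit.

K depends on the amount of active kinase and on how many sites are vacant. Inhibitor sensitivity guarantees neither, so a knock-in can respond well to a drug yet label faintly and miss known targets. In that case, one expresses additional analog-sensitive kinase in the line and verifies partner binding.

Here, the intense specific ladder and the recovery of established substrates show that K is already large enough. More CDK2 would add a risk of nonphysiological labeling. She should use the knock-in as it is, and the remaining steps follow from the formula.

1. Because r is small, she needs ample material. She prepares at least two replicates of about 1 mg of nuclear protein each.
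2. To preserve K, she isolates and labels the nuclei exactly as in her pilot.
3. To reveal B, she also processes wild-type nuclei with analog and knock-in nuclei with ordinary ATP. These expose analog use by other enzymes and nonspecific capture, respectively.
4. To confirm each reaction, she alkylates an aliquot with p-nitrobenzyl mesylate and repeats the blot. She digests the remainder, enriches thiophosphopeptides and runs mass spectrometry.
5. Since real labeling should recur and require both engineered kinase and analog, she keeps sites found in every experimental replicate and in no control. RB should remain among them.
6. Since isolated nuclei differ from living cells, she compares candidates with phosphoproteomics after inhibition, allowing for compensation by related kinases, and tests important ones with purified CDK2 and cyclin.

Finally, r is near zero for some peptides, so an undetected protein may still be a substrate.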